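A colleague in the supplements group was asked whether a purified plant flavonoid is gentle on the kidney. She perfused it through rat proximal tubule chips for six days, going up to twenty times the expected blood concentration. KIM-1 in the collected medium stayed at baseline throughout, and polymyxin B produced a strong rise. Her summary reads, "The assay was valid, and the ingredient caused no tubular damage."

Her data support only unchanged KIM-1 release at nominal doses. The control shows that these chips report polymyxin-type injury. Other compounds can kill tubule cells without increasing shedding, even at ten times a damaging dose. Evidence for this is limited and comes from human cells, so she should test her own system. She should repeat the exposure, count dead and total nuclei in the chips at every dose and in both controls, and confirm delivery by LC–MS/MS of feed, effluent and lysates. "No detectable injury" requires both preserved viability and confirmed exposure.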